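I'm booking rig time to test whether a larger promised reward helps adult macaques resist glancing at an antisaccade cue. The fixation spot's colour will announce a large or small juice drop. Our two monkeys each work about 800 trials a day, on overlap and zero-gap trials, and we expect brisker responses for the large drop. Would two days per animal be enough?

The count that matters is the number of observations made while the process of interest is acting. If it is fleeting and most observations come afterwards, adding more mainly sharpens your estimate of something else.

In macaques, capture peaks in saccades starting roughly 100 ms after the cue, but with your trial types nearly all start after 150 ms. Two days would probably miss most of the capture, and many of the errors could be lapses. Reward might reduce those and seem to strengthen resistance, or hurry a few saccades into the vulnerable period and seem to weaken it. An overall percentage folds capture, lapses and timing into one number.

Change the task before fixing the schedule. Let the monkeys go at fixation offset, add unpredictable trials in which that comes 100 ms, or occasionally 200 ms, before the cue, and discard nothing for being fast. Because other labs' results are mixed, book pilot days to check that a dip appears and that both rewards yield plenty of saccades at 70–170 ms. Then allow several thousand trials per reward and animal. For 4,000 of each, that means ten days per monkey. Compare the two curves of accuracy against cue-to-saccade time by their dips and their 75% crossings, and take each lapse rate from that curve's plateau alone.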